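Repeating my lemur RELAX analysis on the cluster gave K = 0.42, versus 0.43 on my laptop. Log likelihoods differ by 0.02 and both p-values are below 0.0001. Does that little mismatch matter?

No, that mismatch doesn't matter. RELAX fits its model by numerical optimisation, and small differences in starting values, software version or processor arithmetic make it stop at slightly different points. A gap of 0.02 in log likelihood and 0.01 in K is ordinary, and both runs support the same conclusion of relaxed selection on your test branches.

Report the run with the higher log likelihood, taking K and the p-value from that same output, and note its HyPhy version in your methods.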